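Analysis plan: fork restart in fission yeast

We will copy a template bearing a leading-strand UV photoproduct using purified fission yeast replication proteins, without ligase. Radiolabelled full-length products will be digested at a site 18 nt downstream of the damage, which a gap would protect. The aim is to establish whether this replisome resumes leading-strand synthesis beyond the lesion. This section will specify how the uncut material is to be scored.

Both daughters carry label, so an uncut molecule need not be the leading-strand one. In ligase-free budding yeast reactions, some lagging-strand daughters survive a similar cut, a risk we will check in fission yeast. Survivors will be separated on a native gel and then in a denaturing second dimension. Okazaki fragments will be assigned to lagging-strand daughters and excluded. We will score restart only where a stalled strand and a restart strand appear together, and both disappear in an undamaged-template control and in a separate control without origin firing.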